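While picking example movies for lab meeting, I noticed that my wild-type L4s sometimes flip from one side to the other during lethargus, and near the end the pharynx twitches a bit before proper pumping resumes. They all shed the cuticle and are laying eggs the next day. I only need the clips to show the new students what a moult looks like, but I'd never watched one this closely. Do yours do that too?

Both are normal for wild-type worms. Flipping from one side to the other is a well-described part of lethargus, and is thought to help loosen the old cuticle. The pharyngeal twitches come shortly before shedding, as the worm gets ready to discard the cuticle lining its pharynx. Since yours all moult and go on to lay eggs, there's nothing to fix.

For the students, I'd show one animal in four short clips: feeding as an L4, lying still without pumping (with a flip if you have one), twitching its pharynx, and crawling out of the old cuticle. Lethargus lasts two to three hours, so speed that part up, but play the twitching and shedding in real time. Point out that brief movements between quiet bouts are expected, since beginners often assume a worm in lethargus stays still throughout.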